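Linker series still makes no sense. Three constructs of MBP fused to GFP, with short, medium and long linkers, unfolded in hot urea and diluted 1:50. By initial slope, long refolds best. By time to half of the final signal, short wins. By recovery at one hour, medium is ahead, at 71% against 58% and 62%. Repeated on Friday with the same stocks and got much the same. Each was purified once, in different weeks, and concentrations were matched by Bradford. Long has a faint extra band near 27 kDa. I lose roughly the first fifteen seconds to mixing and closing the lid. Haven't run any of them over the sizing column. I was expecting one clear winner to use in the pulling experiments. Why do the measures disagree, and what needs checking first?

The measures disagree because they report different things. Initial slope combines rate, yield and brightness, half-time ignores how much protein recovers, and one-hour recovery mostly reflects yield. With one prep each, I also can't separate linker effects from prep effects. Friday only showed that the assay repeats.

Long's 27 kDa band needs checking first. It's probably free GFP from linker cleavage, which would contribute its own refolding signal. I'll run unboiled samples of all three on a gel and image fluorescence before staining, then put each over the sizing column to remove fragments and aggregates.

Next is chromophore content, since Bradford also counts immature protein. Some of that may mature after refolding, raising a prep's one-hour recovery and lengthening its half-time. I'll compare chromophore absorbance with A280 and normalise recovery to each construct's own unheated control. Then I'll repeat with fresh urea and identical heating at two concentrations fivefold apart. Better recovery when dilute would point to aggregation. Injecting into a stirred cuvette will shrink the fifteen-second gap, and fitting whole curves from the moment of mixing can replace the unreliable initial slopes. If they're still rising at an hour, I'll record for longer and fit the tail separately, excluding it as maturation if its rate matches that construct's reoxidation after unfolding with 5 mM dithionite. Any remaining difference needs a second set of preps, made side by side.

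There may be no winner, and GFP recovery from hot urea says little about MBP or behaviour under force anyway. If all three clean up similarly, I'll take medium forward, provided it stays intact and monomeric and binds amylose.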